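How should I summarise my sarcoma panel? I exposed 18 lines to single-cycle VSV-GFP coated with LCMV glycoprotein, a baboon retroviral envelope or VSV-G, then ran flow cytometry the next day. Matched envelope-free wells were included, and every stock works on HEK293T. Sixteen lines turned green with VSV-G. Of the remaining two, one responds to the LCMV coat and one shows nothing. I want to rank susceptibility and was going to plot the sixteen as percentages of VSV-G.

**Best answer:** Put the LCMV-positive line back, provided its signal repeats above background. Those cells could not turn green without supporting the same core that your VSV-G particles carry. Their trouble is probably specific to VSV-G entry, and removing them loses a real positive. Since only one coat works there, confirm it with a blocking antibody or receptor knockdown.

Read the other line again at 72 hours. If it remains blank, label it unresolved, because locating the block takes an independent entry assay.

Skip the percentages of VSV-G too. Wherever that protein enters ten times less efficiently, your ratio rises tenfold with no change in the envelope you care about.

One reasonable, though unvalidated, alternative is to compare each stock with itself on HEK293T. With equal cell numbers, turn the green fraction p into m = −ln(1 − p), subtract the background m, and divide by stock volume to get T. Plot log10(T_line/T_HEK293T), giving VSV-G its own panel. Rerun saturated wells at a tenfold dilution, and draw nondetections as upper limits.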